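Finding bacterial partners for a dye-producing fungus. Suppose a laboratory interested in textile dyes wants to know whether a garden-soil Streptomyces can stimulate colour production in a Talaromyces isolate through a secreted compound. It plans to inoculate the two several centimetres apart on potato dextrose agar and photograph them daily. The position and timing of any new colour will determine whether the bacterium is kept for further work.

A negative result on one nourishing medium is a weak reason to discard a partner. Streptomyces rapamycinicus induces yellow pigment in Aspergillus nidulans without contact, and the colour is conspicuous in thin mycelium on nutrient-free agar. In dense growth on minimal agar it seems much less visible, although the comparison is qualitative. Whether nutrient-free agar helps with other fungi is unknown, so the central step for Talaromyces is to run both kinds of plate together.

First, prepare agar containing only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. Cut two 15 mm wells at opposite sides. Fill one with an agar that supports the fungus and the other with a bacterial agar such as M79. Each organism then has its own food, while hyphae spreading beyond the plug remain sparse.

Second, inoculate the plugs. The Aspergillus conditions offer a starting point: 1 µL of fungal spores at 5 × 10⁶/mL and 1 µL of bacterial spores at 5 × 10⁸/mL. Prepare replicate plug plates and replicate potato dextrose plates from the same suspensions.

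Third, make fungus-only plates in both formats. A medium that colours the fungus unaided cannot demonstrate induction by eye.

Fourth, incubate for seven days at 30°C, or at the temperature the isolates require. Look for colour on the side facing the bacterium before the colonies meet.

Fifth, exclude hidden contact on promising plates. Enclose the bacterium in dialysis tubing or, on a small plate, substitute 10 µL of sterile-filtered supernatant from a seven-day liquid M79 culture, allowing for weaker colour in either test.

The outcome determines the working medium. If potato dextrose agar gives clear, bacterium-dependent colour without contact, retain it. If only the plug plates show induction, adopt them. If neither does, compare a concentrated bacterial extract with a medium-only extract, and keep the isolate if its extract alone produces colour.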